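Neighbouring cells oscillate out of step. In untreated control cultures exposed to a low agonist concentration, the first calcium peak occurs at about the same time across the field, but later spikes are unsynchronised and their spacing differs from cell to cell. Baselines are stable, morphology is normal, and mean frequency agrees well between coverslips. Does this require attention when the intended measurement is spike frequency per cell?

No, this is normal behaviour, and it suits a per-cell frequency measurement. The first peak lines up because every cell meets the agonist at the same moment with full stores. After that, each cell keeps its own time, depending on its receptor number, IP3 production and calcium handling. Spike initiation is also partly random, so even similar cells drift apart. Your stable baselines and agreement between coverslips are good reasons to carry on.

Detect spikes in one region of interest per cell, because averaging the field makes unsynchronised spikes look like a damped peak and plateau. Leave out the first peak and count over a fixed window, for example from 2 to 15 minutes after addition. An image every one to two seconds is usually enough, provided each spike spans several frames. Use the same detection rule throughout, such as a prominence of five times the standard deviation of baseline noise, and check it by eye on a dozen traces. If cells give only a few spikes, the mean interspike interval is more finely resolved than a count.

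Report the fraction of cells that oscillate alongside their frequency, and score silent cells and sustained plateaus separately. Otherwise, a treatment that silences the slowest cells can appear to raise frequency. Show the per-cell distribution, but base your statistics on coverslip summaries across independent days, or use a mixed model, since cells in one dish are not independent replicates.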